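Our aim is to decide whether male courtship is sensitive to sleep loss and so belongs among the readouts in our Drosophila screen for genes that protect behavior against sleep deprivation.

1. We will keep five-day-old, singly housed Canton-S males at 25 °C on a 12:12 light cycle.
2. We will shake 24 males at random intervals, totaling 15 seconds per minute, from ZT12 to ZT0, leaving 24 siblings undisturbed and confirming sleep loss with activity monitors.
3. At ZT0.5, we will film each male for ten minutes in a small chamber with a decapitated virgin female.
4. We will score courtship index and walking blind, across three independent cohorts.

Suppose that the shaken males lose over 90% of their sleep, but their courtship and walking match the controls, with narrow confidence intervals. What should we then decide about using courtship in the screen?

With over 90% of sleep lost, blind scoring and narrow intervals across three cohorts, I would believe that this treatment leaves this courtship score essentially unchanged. The decision, though, concerns sleep loss in general, and we have tried only one duration ending at one time of day. Could a male carry a night's debt and still perform at dawn? Lights-on is a peak of activity, so arousal might cover for him. Males also sleep a good deal by day, and ours have lost none of that sleep. A deficit could appear once waking runs on into the morning, and narrow intervals at ZT0.5 say nothing about that.

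My decision would be to keep courtship as a candidate and test the schedule before screening any lines. Using the same chambers and decapitated females, I would compare twelve and sixteen hours of shaking, each ending at either ZT0 or ZT4, with undisturbed controls filmed at each test time. I would keep scoring walking, to check that males who court less can still move.

If a longer or later window gives a reproducible drop, I would use that window for the screen. Dropping courtship now would risk discarding a useful readout because of when we stopped shaking.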